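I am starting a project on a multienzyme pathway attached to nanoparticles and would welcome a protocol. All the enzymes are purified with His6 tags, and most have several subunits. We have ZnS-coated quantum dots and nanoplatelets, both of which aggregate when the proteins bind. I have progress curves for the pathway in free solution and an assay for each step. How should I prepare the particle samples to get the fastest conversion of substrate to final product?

Pay most attention to how the enzymes reach the particles. It is tempting to pool them and add particles last, but they bind quickly and tightly, so the sequence of addition probably sets their neighbors. Pathway order tends to give the most flux, pooling less, and reverse order the least. That structural explanation is unconfirmed and experience across labs is mixed, so include the comparisons below.

1. Measure each enzyme's kinetics on the particles, since binding can speed some up. Simulate the pathway with those constants to choose ratios.
2. Place buffer and particles in a tube. Add the first enzyme, mix gently and wait 10 minutes. Continue this way through the pathway.
3. Make a second version in portions. For N enzymes, add 1/N of the particles before each enzyme, leaving 10 minutes between additions. This can improve flux further on dots but is unproven on platelets.
4. Prepare premixed and particle-free controls at identical enzyme concentrations, with everything in triplicate.
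5. Give all tubes the same final incubation, add substrate and cofactors, and read without shaking, which erodes the benefit. Keep the fastest preparation.
6. Titrate particles with the enzymes held constant. More particles can raise output severalfold, but platelets may peak around a nanomolar, possibly through precipitation.
7. Extend each curve's linear portion to the time axis. Compare that lag with the unchanneled prediction, τ = Σ Km,j/(Vj − v0). Here v0 is the first enzyme's rate, and Km,j and Vj are each downstream enzyme's Michaelis constant and maximum rate. Every Vj must exceed v0.
8. Support a shortened lag by checking that flux resists a free enzyme competing for an intermediate, and falls when separately loaded particles are pooled just before reading.

Expect gains mainly at low nanomolar enzyme levels and early times. If a step has little driving force and its substrate stays far below Km, split the pathway there, purify that intermediate, and feed it concentrated to a second set of clusters.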